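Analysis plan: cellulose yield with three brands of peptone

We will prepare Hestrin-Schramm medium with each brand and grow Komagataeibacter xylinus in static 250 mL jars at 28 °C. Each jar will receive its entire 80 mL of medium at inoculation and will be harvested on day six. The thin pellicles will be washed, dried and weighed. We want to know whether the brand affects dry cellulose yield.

Ordinary floating culture suits this comparison. Loose stacks of cellulose arise when medium is added from above, since even 1 mm daily submerges the pellicle. Growing a thick slab that way calls for stainless steel mesh fixed at the original surface, with 1 mm holes (0.18 mm gives no attachment, and 2 mm increases harvest losses). Our jars get all their medium before a pellicle exists, so nothing is ever poured over one.

We will therefore use no mesh, divide each dry mass by 0.080 L, and compare brands by one-way analysis of variance, treating jars as replicates.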